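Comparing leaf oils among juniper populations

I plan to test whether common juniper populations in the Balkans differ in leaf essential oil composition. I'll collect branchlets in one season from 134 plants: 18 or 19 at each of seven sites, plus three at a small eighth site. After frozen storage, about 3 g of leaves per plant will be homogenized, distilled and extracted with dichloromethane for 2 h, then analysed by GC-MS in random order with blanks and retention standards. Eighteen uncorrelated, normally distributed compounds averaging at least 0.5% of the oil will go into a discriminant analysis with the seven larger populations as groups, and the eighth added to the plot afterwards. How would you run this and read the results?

If this ended in a wrong answer despite clean blanks and good retention standards, I'd look first at the discriminant plot. Eighteen variables can produce some separation even among arbitrary groups. With 131 plants in seven groups, though, you have enough data for that optimism to be moderate and measurable. Leave-one-out classification, compared with shuffled labels and a chance rate of about 14%, will expose it.

The other step those controls can't see is collection. If sites differed systematically in needle age or sampling date, development could resemble geography. One season and common processing make that unlikely to dominate, provided you take comparable foliage over a short window from well-separated shrubs. Keep cones out, record sex, and concentrate the extracts gently and identically.

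I'd run it as planned, choosing compounds without regard to how well they separate sites. Report the overall multivariate test, cross-validated confusion matrix and compound loadings. Classification clearly above chance means the populations differ in oil composition, while overlap suggests shared or graded chemistry. Projecting the eighth site afterwards is right, since three plants can suggest an affinity but can't define a population. Any differences describe plants in their own habitats, and separating inheritance from environment would take a common garden.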